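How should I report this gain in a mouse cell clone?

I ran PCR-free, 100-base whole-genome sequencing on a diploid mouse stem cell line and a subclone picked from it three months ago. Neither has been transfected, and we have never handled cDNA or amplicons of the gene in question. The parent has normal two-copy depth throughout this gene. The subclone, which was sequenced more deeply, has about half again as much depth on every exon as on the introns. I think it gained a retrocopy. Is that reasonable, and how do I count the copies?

A quick ratio of raw depths over the whole gene would give you the wrong copy number. Your deeper subclone library would push it up, while averaging in the unamplified introns would pull it down. Your interpretation of the structure, though, is sound.

Exon-only excess is ambiguous when the extra copy could be old, as on a B chromosome. Over evolutionary time, a complete duplicate can keep conserved exons while its introns change until short reads no longer align. Telling that from a retrocopy takes structural evidence, ideally long reads aligned with both genomic and splice-aware tools.

Your subclone came from a two-copy parent three months ago. A duplicate arising in culture would have introns practically identical to the original, and their reads would map and raise intron depth too. Flat introns therefore mean that the added sequence lacks them. You can proceed with the data you have.

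1. Divide the depths in each library by that library's genome-wide mean, which puts parent and subclone on the same scale.

2. Calculate the subclone-to-parent ratio R for the pooled exons, and separately for the introns. The intron value should sit near one.

3. Check that the parent is well covered over the exons you used, because a small denominator inflates the ratio.

4. Convert the exon ratio to extra copies with 2R − 2. A value near 1.5 corresponds to one added copy per cell.

5. As routine support for a retrocopy call, pull out reads crossing exon-exon junctions and confirm that they are specific to the subclone. If you also want the insertion site, follow read pairs linking the terminal exons to another location.

If the normalised ratio comes out near 1.5, report approximately one newly acquired retrocopy. You do not need long reads to search for divergent introns. Whether the copy is expressed is a separate question that genomic depth cannot answer.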